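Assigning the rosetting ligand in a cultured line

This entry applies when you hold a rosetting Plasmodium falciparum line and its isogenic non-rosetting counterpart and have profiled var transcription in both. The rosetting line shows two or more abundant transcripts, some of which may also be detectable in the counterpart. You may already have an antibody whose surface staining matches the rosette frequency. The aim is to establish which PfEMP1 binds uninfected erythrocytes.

Test all abundant variants for function together. A variant can be exclusive to the rosetting line and stain nearly every mature infected cell, yet be a passenger displayed beside the adhesin.

1. Retain every abundant, enriched transcript, even if the non-rosetting line expresses a little. That line may contain a minority of cells making the adhesin.

2. Rank by head structure without excluding anything. DBLα1.5, 1.6 or 1.8 with CIDRβ, γ or δ favors rosetting. DBLα2-CIDRα1.1 suggests EPCR binding, but some CIDRα1-containing variants rosette.

3. Make every candidate's NTS-DBLα now, since this region usually binds erythrocytes. Make each adjacent CIDR separately as a comparator and second immunogen. Downstream domains can wait.

4. Incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for one hour on ice, and measure binding by flow cytometry. Known rosetting and non-rosetting NTS-DBLα controls show whether the assay discriminates.

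5. Raise IgG against each NTS-DBLα. Compare rosette disruption at 0.1–100 µg/ml for one hour at 37°C, using irrelevant-variant IgG to reveal nonspecific effects.

6. Stain both lines with every antibody. Stained fractions p and q imply an overlap of at least p + q − 1. Use CIDR antibodies, cross-adsorption and two-color staining to distinguish co-display from cross-reactivity.

7. Assign the ligand when staining, binding and disruption agree. If an antibody stains without disrupting, examine the rivals immediately. Antibodies to true binding domains occasionally fail to block, but failure in both functional assays points to a passenger.

8. If nothing binds, check folding and try other domains. Rosettes surviving 5 µg/ml trypsin for five minutes suggest another adhesin family.

One dominant enriched transcript usually needs only functional confirmation. Evidence for co-display is thin and may reflect culture adaptation, but extra constructs cost much less than a second immunization campaign.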